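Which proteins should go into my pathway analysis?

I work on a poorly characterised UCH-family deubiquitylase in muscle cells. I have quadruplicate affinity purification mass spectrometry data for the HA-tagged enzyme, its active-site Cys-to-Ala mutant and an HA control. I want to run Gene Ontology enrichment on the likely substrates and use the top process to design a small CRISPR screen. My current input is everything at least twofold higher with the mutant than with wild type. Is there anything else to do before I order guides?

A Cys-to-Ala deubiquitylase can bind less of a substrate than the active enzyme does, sometimes too little to detect. The likely reason is that it retains free ubiquitin in its active site. Your input could therefore omit the real substrates and send the whole screen after the wrong process. Rebuild it before ordering.

1. Compare wild type with the HA control, then compare the mutant with the HA control. Start with twofold enrichment at a 5% false discovery rate and take the union of the hits. This is the change that matters most, because it lets wild type nominate candidates by itself.

2. Divide each hit's intensity by the bait intensity in that sample and calculate log2(mutant/wild type). Positive values suggest trapping, negative values suggest a need for an intact or empty active site, and values near zero exclude nothing. Do not let a missing-value filter delete proteins seen consistently with wild type alone.

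3. Probe leftover eluates for ubiquitin, keeping 8–17 kDa on the gel. Strong mutant-specific mono- or di-ubiquitin points to a plugged enzyme, in which case the wild-type-only proteins get priority. A high-molecular-weight smear fits trapping.

4. Run Gene Ontology enrichment on the union, using the proteins detectable in your experiment as background. Check which class of hit supports each leading term.

5. Confirm a few proteins behind your chosen term by reciprocal and endogenous immunoprecipitation. Add ethidium bromide if they bind DNA, to test for bridging.

6. Purify those proteins in their ubiquitylated state, wash with 1 M NaCl, treat with recombinant enzyme or tag alone, and blot for ubiquitin. Design the guides around a process whose members hold up.

Substrate loss by such mutants rests on qualitative evidence from one enzyme, and other deubiquitylases trap well. That is why you keep both baits and use step 3 to judge yours.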